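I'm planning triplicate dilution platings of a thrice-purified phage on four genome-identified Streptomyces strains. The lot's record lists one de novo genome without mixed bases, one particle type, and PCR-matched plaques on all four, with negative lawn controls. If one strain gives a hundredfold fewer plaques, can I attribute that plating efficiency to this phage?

Chance plating error is the obvious worry, but triplicates will readily distinguish it from a hundredfold difference.

A weak result on one host does resemble the work of a minor companion. Repeated picking can leave two unrelated phages in a stock, and one may supply plaques that get credited to the other. That explanation needs those plaques to contain a different phage.

Your record addresses exactly that. Assembly and particle measurements support a single phage in this lot, and PCR ties it to the plaques on every strain. Rare contaminants can never be wholly excluded, but a verified stock needs no further workup. Divide each mean titre by the titre on the propagation host, and report the ratios as this phage's plating efficiencies.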